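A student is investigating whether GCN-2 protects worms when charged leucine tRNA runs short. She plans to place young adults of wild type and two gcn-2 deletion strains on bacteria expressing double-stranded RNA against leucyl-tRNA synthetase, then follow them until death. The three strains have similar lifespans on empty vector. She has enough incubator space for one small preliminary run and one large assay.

Question 1. The natural first move is to maximize silencing with 1 mM IPTG. How could that mislead her?

Answer. GCN-2 probably helps only while enough synthetase remains to sustain the animal. With severe depletion, all three strains may die equally early, making a real protective role invisible.

Question 2. How should she spend her preliminary run?

Answer. She should test wild type on cultures induced at 0.1, 0.25 and 1 mM, with corresponding plates and vector controls, holding timing and density steady. She wants a lifespan about 15–20% below control. She cannot simply adopt 0.25 mM, because few doses have been examined and some synthetase clones remain too harsh there. If every dose is severe, she should go lower still.

Question 3. What would demonstrate sensitivity in the large assay?

Answer. At the selected dose, both mutants should die sooner than treated wild type by log-rank test. They should also have larger values of 1 − (treated mean lifespan / vector mean lifespan), with qRT-PCR showing that their knockdown is no deeper than in wild type.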